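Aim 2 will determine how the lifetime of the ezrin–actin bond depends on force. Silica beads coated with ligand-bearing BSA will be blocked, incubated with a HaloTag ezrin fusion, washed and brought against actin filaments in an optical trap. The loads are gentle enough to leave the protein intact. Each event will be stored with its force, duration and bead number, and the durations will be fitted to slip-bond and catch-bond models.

Before fitting, we will test beads lacking the ligand but given the full fusion protein and identical washes. Such beads can bind actin once, how often being unknown, so pooling every event could include lifetimes unrelated to anchored ezrin. Tag-only and no-fusion controls cannot reveal adsorbed active protein. After any first event, we will continue for about ten typical rebinding intervals. If ligand-free beads bind once while coupled beads repeat, we will fit beads with at least two events. Because this filter is not proven to improve lifetimes, we will also report the unfiltered fit.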